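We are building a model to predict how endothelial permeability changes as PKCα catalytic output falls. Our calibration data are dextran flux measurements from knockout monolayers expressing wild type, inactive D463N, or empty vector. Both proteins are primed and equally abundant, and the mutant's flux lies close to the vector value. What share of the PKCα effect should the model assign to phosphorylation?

Add D463H monolayers and titrate each protein's ATP binding before fitting that share. The reason follows from how flux arises.

Suppose wild type raises flux above vector by W = P + B, where P comes from phosphorylation and B from conformation-dependent binding. An inactive mutant gives M = rB, where r is its relative non-catalytic function. Then W − M = P + (1 − r)B, so any lost binding function gets counted as phosphorylation.

Priming does not guarantee r = 1. One plausible but unproven influence is ATP occupancy, [ATP]/([ATP] + Kd), ignoring ADP. Take an illustrative wild-type Kd of 5 µM and 2 mM ATP. A 100-fold weakening, as in D463H, leaves 80% occupancy. A 1,000-fold weakening, which D463N exceeds, leaves 29%.

Calculate (W − M)/W for both mutants at matched abundance, favoring the one whose PMA-induced turnover and fractionation follow wild type. Treat the estimate as provisional, because D463H can exaggerate wild-type effects, making r exceed one. Published experience is mixed, so check both alleles at endogenous levels in your monolayers.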